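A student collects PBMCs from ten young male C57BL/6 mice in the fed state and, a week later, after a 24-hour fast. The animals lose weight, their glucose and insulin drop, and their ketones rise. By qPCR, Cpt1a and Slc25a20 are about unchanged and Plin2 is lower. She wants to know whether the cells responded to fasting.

Do these results show a failed response?

No. These PPARα targets rise in fasting human PBMCs, but her pattern is expected in mice.

What should she measure instead?

She should assay Srebf1, Insig1 and Scd1, because falling insulin represses the SREBP-1 pathway. Normalized fasted-to-fed ratios below one for all three, judged across the group, confirm a response.

How far can she trust that expectation?

The evidence is narrow and labs do not all agree, so she should verify the decreases in a pilot from her own colony.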